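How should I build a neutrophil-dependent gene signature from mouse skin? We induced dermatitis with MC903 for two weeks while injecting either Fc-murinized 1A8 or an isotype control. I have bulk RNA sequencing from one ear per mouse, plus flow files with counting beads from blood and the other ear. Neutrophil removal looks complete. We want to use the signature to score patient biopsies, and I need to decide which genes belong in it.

Most people would run differential expression and keep whatever falls after depletion. That assumes neutrophils were the only population your treatment changed. Murinized 1A8 can remove them entirely while boosting monocytes in blood and inflamed skin. Extra monocytes could replace shared transcripts, such as Il1b, and introduce other differences, distorting every patient score downstream.

Go back to the flow files first. Confirm depletion without Ly6G, which your antibody blocks. Within live CD45+ CD11b+ cells, count CD115-positive monocytes per microliter of blood and Ly6C-high monocytes per ear. Avoid frequencies, which increase whenever another population disappears. Calculate treated-to-isotype ratios and their confidence intervals. There is too little evidence to predict the increase in your model.

If the intervals exclude a meaningful change, build your signature. If monocytes went up, repeat with another regimen, such as rat 1A8 with its own inflamed isotype group. Verify level monocytes and a sustained, substantial neutrophil reduction, since this weaker antibody guarantees neither. Failing that, validate a genetic neutropenia model. Keep the genes that respond consistently under both approaches.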